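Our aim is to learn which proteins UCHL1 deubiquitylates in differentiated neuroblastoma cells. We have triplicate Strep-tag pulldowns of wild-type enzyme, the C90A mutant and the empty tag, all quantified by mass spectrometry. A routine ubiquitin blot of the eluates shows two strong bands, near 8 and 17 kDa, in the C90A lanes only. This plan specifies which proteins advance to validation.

The two small bands suggest that C90A carries free mono- and di-ubiquitin, which may shut substrates out. Requiring enrichment over wild type could therefore eliminate real targets.

We will compare each bait with the empty tag and advance hits from either comparison, using twofold enrichment and a 5% false discovery rate. Proteins consistently recovered by wild type but missing from C90A will go first. Because the blockage is only inferred, we will check these candidates by reciprocal immunoprecipitation with both baits and by deubiquitylation in vitro.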